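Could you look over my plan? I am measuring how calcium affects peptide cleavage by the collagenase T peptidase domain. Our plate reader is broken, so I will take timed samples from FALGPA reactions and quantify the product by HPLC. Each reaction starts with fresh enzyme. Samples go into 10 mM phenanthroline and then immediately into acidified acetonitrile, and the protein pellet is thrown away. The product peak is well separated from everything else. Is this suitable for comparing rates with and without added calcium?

Yes, go ahead. Phenanthroline causes trouble with this domain when you need the enzyme to work again. After overnight exposure, zinc and calcium fail to revive it, whereas together they do reverse EDTA treatment. Findings on that vary among labs, so test both chelators if you ever need recovery. Your enzyme meets phenanthroline only after the reaction interval is over, and then you discard it. Reversibility cannot affect your rates, and an ordinary stopped assay will do.

1. Prepare reactions with and without 10 mM CaCl₂, keeping zinc, pH and enzyme concentration the same. A suitable buffer is 250 mM Tricine, 400 mM NaCl, pH 8.2, with 10 µM ZnCl₂.
2. Equilibrate at 25 °C and start each reaction with the same FALGPA concentration. Try about 10 µg/ml enzyme, diluting it if cleavage is too fast to sample.
3. Withdraw five or six samples before roughly a tenth of the substrate has been consumed. Stop and spin them as you proposed, keeping volumes and handling identical.
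4. Include a blank without enzyme and a time zero in which enzyme enters the complete stop mixture before substrate does.
5. Make the routine check of any quench by injecting one stopped sample promptly and again at the end of the queue. Its product peak should not grow.
6. Convert peak areas to concentrations using product standards in the same final solvent, and correct for dilution.
7. Fit product concentration against time. The slope is the initial rate, and the calcium effect is the slope with added calcium divided by the slope without it.
8. Run triplicate reactions, repeat on separate days, and report the ratio with its uncertainty.

Describe the result as the effect of added calcium, since your stock may already carry some. You have no reason to change the stop solution.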